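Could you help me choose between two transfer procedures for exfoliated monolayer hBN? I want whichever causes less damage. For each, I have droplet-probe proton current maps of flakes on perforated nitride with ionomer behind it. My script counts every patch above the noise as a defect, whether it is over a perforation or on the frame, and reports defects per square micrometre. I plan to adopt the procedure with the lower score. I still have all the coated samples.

Undamaged hBN can pass current even above solid nitride, where a wrinkle provides a passage to an ionomer-backed perforation. Your score could therefore rank the procedures by wrinkling instead of damage.

Start by taking AFM height and adhesion maps of the coated samples, extending to perforations beyond each current scan. Align the maps and trace any ridge under an active patch on the frame. If it reaches a perforation, move that patch into a separate tally of probable channels. If there is no connection, keep it as a candidate for damage or leakage and inspect it.

Over the perforations, set wrinkles and rims apart too, because strain appears to ease proton crossing without any defect.

Next, reset your noise threshold using flat parts of the frame away from ridges and rims. Compare the procedures on the remaining unexplained hotspots per unit area, keeping frame and perforations separate, and report wrinkling alongside.

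These passages probably contain water, but they are little studied and their range is unknown. Trace each one instead of applying a distance cutoff.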